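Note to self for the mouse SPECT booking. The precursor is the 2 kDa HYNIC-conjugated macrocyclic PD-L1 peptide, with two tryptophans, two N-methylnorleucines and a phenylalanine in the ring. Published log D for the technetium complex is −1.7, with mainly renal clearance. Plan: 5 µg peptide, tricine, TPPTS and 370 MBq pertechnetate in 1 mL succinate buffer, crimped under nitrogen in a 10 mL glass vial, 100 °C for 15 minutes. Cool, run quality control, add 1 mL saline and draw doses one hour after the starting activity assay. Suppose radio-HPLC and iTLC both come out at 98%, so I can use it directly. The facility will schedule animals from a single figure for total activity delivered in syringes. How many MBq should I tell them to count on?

Technetium-99m has a six-hour half-life, so after an hour our 370 MBq becomes about 330 MBq, of which 323 MBq would be labeled peptide. Before promising that, we need to ask whether it reaches the syringes.

There is no purification loss, and agreement between HPLC and a suitable iTLC argues against much pertechnetate or colloid. Tricine and TPPTS complexes are generally stable over this interval. Quality control samples and liquid left in the vial cost something, but predictably: an assumed 0.2 mL out of 2 mL would leave us about 290 MBq.

Even that figure assumes the product stays in solution. Both purity tests describe only the liquid we sample, so they could read 98% with a substantial share of the activity stuck to the glass. Assaying the whole vial would not reveal it either. We have just 2.5 nmol of peptide, heated in a large vial without surfactant or carrier protein, so losing even a microgram to the wall would matter.

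Does a log D of −1.7 reassure us? Only partly. The sulfonated coligand favors water, while the tryptophans, N-methylnorleucines and phenylalanine can still present a hydrophobic face to glass, stopper or plastic. Renal clearance likewise says little about behavior in protein-free buffer. Adsorption is therefore a credible risk, though these facts cannot tell us its size, and any percentage we subtracted would be a guess.

We should give the facility its figure after one rehearsal without animals, using the same vial, amounts and timing. We draw all the doses and compare the activity in the syringes with that in the drained vial, then expel the syringes and assay what they retain. We quote the measured deliverable activity, rounded down. I am confident that 323 MBq would overpromise, and that one run is the cheapest way to learn by how much.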